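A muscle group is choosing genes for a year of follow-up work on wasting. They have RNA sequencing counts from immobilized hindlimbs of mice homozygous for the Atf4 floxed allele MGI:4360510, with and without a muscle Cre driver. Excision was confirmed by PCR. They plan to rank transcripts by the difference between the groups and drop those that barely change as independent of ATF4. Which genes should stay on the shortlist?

Start with a simple model in which a transcript's abundance is b + aP. Here b is its ATF4-independent expression, a is ATF4's normal contribution, and P is ATF4 protein relative to wild type.

Let the unrecombined allele retain a fraction r. Controls then give b + ar, and complete deletion gives b. The measured difference is ar, which equals a only when r is one. At zero, even true targets appear independent.

That is the expected case here. This allele's cassette disrupts the first splice donor, and it reportedly acts as a null without Cre. The protein evidence comes from sensory ganglia, so check muscle directly.

Sequence the insertion junctions, then induce ATF4 in Cre-negative homozygotes and wild-type littermates, confirming the stimulus with an ATF4-independent marker. Using background-subtracted, loading-normalized bands, calculate r = induced homozygote signal / induced wild-type signal.

If r is near one and Cre removes the protein, rank as planned. Intermediate values require wild-type controls. Near zero, these counts cannot support any shortlist, and the group needs a validated allele or muscle-targeted knockdown.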